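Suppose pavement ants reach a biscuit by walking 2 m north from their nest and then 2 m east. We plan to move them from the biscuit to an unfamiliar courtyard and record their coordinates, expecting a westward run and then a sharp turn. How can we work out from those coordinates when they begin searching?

Equating that turn with search could discard directed travel. Assume, pending a check, that these ants behave like Veromessor pergandei, which turns early onto roughly the next leg's bearing and scatters after turning again.

Their second segments would then point south. Unit heading vectors would reinforce one another, giving a mean vector of length r near one, whereas scattered headings would largely cancel. Run length never enters.

So record beyond turn two and test second segments across n ants with Rayleigh's Z = nr². Score southward clustering as reorientation, and scatter or return towards release as probable search.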